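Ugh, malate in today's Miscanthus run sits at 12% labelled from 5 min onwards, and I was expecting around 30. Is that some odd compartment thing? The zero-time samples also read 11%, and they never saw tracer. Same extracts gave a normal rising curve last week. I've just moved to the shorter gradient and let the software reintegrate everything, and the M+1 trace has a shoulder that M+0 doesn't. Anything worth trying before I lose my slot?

That's almost certainly an integration or coelution problem from the new gradient. Compartments can't label zero-time samples, which should read about 4.5% before natural abundance correction, and these extracts worked last week.

The shoulder suggests something else now elutes in the M+1 channel. Extra signal alone would lift the curve without flattening it, though, so the software is probably also missing real label, by picking the wrong peak or using old retention windows for M+1 to M+4.

Overlay all five traces for a zero-time and a late sample, and integrate by hand using the M+0 boundaries. Check that scheduled acquisition windows still cover the whole peak. If you get roughly 4.5% and 30%, fix the boundaries and reprocess the batch. On a high-resolution instrument, narrowing the extraction window to about 5 ppm may remove the shoulder too.

If that doesn't work within ten minutes, go back to the old gradient, equilibrate, and inject a blank, an unlabelled standard and those two extracts. If they read properly, run the rest that way, doing one complete time course first in case you run out of time. If the standard also reads high, check the blank for background and dilute to see whether M+0 is saturating.

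Don't just subtract the 11%, since the interference can vary between samples. Keep the leftover extracts frozen.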